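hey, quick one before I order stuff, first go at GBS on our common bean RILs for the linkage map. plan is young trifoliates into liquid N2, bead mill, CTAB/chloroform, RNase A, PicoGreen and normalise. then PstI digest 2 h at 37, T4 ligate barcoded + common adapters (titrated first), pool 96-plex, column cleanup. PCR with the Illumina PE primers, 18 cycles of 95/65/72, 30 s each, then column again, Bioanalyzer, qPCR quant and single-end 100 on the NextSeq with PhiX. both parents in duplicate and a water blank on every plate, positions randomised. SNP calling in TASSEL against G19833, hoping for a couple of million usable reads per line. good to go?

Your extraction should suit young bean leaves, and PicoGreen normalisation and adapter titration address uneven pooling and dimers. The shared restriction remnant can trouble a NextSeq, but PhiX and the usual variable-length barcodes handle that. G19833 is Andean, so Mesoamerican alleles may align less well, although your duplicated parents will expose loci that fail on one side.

What else in that extract can the primers copy? You are using total leaf DNA, including many copies of the organelle genomes, and annealing long primers at 65°C, where partial matches may hold. That makes off-target products possible, but logic goes no further. What has been found experimentally in bean PstI libraries is that a sharp product near 90 bp can dominate, and that it depends on mitochondrial DNA. Mispriming is the likely cause, although the evidence is narrow.

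If you changed nothing, you would probably see that spike towering beside the broad library distribution. It would look like primer dimer, so you might lower the primers, retitrate the adapters and clean up again. Size selection would tidy the trace and seem to confirm the diagnosis, while the product went on competing with your library in every PCR.

I would change the extraction and the amplification. Suspend the frozen powder in 100 mM Tris-HCl pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol to lyse the organelles, spin for 10 minutes at 200 g, and take only the nuclear pellet into CTAB. Then run 95°C for 2 minutes, about 24 cycles of 95°C and 72°C for 20 seconds each, and a final 5 minutes at 72°C. Look for loss of the spike on the trace before collecting 200–500 bp from a gel.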